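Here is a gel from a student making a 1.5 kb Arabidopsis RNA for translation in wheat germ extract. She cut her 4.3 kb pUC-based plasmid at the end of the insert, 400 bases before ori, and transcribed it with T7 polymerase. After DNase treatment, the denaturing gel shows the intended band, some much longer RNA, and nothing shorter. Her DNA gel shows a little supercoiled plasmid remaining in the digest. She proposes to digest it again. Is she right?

A sequence can stop a polymerase only if the polymerase reaches it. When an intended transcript spans a pUC origin, about half the molecules can end early, and further digestion cannot help. Her cut comes before the origin, however, so properly cut templates never carry the enzyme into it. Her unwanted RNA is too long, just as we would expect from the leftover circles. She is right. She should digest to completion, confirm one linear DNA band, purify it, and transcribe again, checking for a single 1.5 kb RNA.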